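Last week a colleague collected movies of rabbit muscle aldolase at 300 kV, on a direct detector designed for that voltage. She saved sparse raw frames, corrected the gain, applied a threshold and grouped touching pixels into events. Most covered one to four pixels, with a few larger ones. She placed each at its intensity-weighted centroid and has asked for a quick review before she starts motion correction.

Her procedure is sound. Centroids become a problem when a detector built for 300 kV runs at 120–200 kV. Events of five or more pixels are then commoner, and faint charge, probably from backscattering, drags their centroids away from the entry point. In that case it pays to spread each large event's count evenly over its pixels. She recorded at 300 kV, however, where special treatment offers little and spreading every event would make the images worse. She should keep her centroids and go on to motion correction.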